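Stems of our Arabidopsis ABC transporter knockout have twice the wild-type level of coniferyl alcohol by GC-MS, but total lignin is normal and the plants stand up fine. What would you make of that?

My best bet is a modest change in soluble monolignol metabolism, with enough still reaching the wall to make normal lignin. Free coniferyl alcohol is a tiny pool compared with the polymer, so it can double with almost no change in flux. The result fits a role in export, but is weak evidence for one. Monolignols can cross membranes passively, and other transporters may compensate, so normal lignin doesn't rule it out either. The protein could equally carry something else, with the increase reflecting stress or altered development.

I'd first make sure the difference belongs to the gene, using a second allele or a complemented line and about six plants per genotype. Take the same stem segment at the same developmental stage and time of day. Freeze immediately, add an internal standard and extract in cold methanol, because coniferin hydrolysed during handling can inflate the free alcohol.

From that harvest, I'd profile coniferin, the other monolignols and small oligolignols by LC-MS. Compare the molar sum of the alcohol and coniferin too, since the free form can rise while the total falls. More coniferin and glycosylated oligolignols would fit a backlog inside the cells, whereas a broad rise in phenylpropanoids, with higher PAL and other pathway transcripts, would suggest general induction. Bulk extracts can't tell you which side of the membrane the alcohol is on, so slower oxidation in the wall also remains possible.

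Keep the extracted residue for thioacidolysis, since normal total lignin can hide a changed S/G ratio. Wiesner and Mäule staining of sections is a cheap way to spot local defects, which upright plants can still have. If the gene has a close relative expressed in stems, start the double mutant now.

To call it a coniferyl alcohol transporter, you'd want ATP-dependent transport in membrane vesicles, against empty-vector and ATPase-dead controls. Until then, I'd report it as increased soluble coniferyl alcohol without a detectable change in total lignin.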